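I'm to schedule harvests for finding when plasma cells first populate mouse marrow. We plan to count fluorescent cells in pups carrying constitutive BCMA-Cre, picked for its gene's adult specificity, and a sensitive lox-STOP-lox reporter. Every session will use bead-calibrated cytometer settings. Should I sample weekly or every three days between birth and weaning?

Instrument drift is the obvious concern, but the beads cover that.

More troubling is a marker validated at one age and trusted at all earlier ones, when different cells may share it and be mistaken for the target. I recall that fluorescent sorts from whole fish larvae can collect pancreatic cells, possibly through autofluorescence or weak reporter expression. My intruders would be descendants of embryonic cells, making marrow look fully colonized at birth on either schedule.

Indeed, BCMA-Cre marks the whole mouse, probably recording the short spell of Tnfrsf17 (BCMA) transcription at four to eight cells. Adult direct reporters cannot disclose that.

I'll pilot weekly harvests with a direct reporter, confirm CD138 and TACI at each age, then sample more closely around the first rise. Any replacement Cre must first have its locus checked at each stage through early post-implantation.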